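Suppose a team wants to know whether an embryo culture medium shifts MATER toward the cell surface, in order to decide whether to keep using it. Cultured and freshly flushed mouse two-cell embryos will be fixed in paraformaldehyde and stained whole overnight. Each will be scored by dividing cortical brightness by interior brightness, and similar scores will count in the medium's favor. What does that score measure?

Assume brightness equals the original protein concentration times a regional staining yield. The score is then (C/I) × (c/i), where C and I are cortical and interior concentrations, and c and i are their yields.

Overnight staining gives MATER a false ring, pushing c/i well above one. That factor cancels between groups only if it is equal in both, so matching scores cannot clear the medium. Because labs' results differ, check the inflation by staining one batch both promptly and overnight. Judge the medium on embryos stained immediately, with one hour of primary at room temperature.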